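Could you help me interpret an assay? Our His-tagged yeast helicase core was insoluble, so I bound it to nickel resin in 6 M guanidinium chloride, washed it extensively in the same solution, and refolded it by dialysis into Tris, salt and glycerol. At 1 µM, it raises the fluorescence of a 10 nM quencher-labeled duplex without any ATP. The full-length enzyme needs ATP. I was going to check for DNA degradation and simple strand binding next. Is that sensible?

Yes, run the products on native and denaturing gels first. Shortened strands indicate a nuclease, whereas intact, separated strands suggest passive melting. For the latter, titrate the protein and see whether opening tracks single-strand binding.

With a natively purified core, I would first compare A260/A280 between constructs, dialyze longer and retest, because a folded site can apparently bring cellular nucleotide along. Yours was unfolded and washed in guanidinium, then refolded without nucleotide, so that source is gone. Go ahead with your plan, including a lane of substrate alone.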